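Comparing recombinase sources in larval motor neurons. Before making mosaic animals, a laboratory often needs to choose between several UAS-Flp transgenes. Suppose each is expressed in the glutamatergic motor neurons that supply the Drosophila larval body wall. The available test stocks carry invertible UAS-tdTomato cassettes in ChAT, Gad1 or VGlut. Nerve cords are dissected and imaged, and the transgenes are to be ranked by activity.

The usual practice is to take any convenient test stock and count red cells, but this can make every Flp source look inactive. Having its own UAS does not free a reporter from its surroundings. Where the host gene is off, labelling may fail entirely.

Choose the stock by matching locus to cell type, using transmitter identity, transcripts or staining. For these motor neurons, use VGlut. Expect that ChAT and Gad1 may yield few or no red cells. Include an independent UAS-GFP and rank the transgenes by double-positive cells over GFP-positive cells in each animal, remembering that inversion may be higher.

Before condemning a dark stock, cross it to nSyb-GAL4 with UAS-Flp, and test the motor neuron driver and Flp with an allele known to label those cells. A locus-specific pattern in the first cross and labelling in the second show that the components work.

The effect is documented only narrowly, in one adult neuron type, and repression has not been distinguished from failure to invert. Orientation-specific PCR on sorted cells can tell them apart.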